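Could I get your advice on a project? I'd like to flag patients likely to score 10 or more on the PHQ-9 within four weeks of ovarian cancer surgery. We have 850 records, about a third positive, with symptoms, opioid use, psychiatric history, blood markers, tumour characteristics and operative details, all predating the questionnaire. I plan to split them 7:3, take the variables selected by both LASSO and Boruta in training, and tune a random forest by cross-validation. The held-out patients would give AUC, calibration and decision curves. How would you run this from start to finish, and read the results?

Let's start with what we have to spend. A stratified split gives us 595 training patients, roughly 200 positive, and 255 test patients, roughly 85 positive. That supports a compact model and a moderately precise test.

We might worry that demanding agreement between LASSO and Boruta discards useful tumour information, since LASSO can drop correlated or purely nonlinear predictors. To matter, a dropped variable would need substantial signal that the survivors lack. Stage and tumour burden probably overlap considerably with symptoms, operative extent and opioid use, so we expect little loss. We can check by comparing the intersection with the union in training cross-validation.

We should also consider that fatigue, poor sleep and appetite loss contribute to the PHQ-9 and are common after surgery. Some performance may therefore reflect physical recovery. That would matter if we claimed to diagnose depression, but our target is the score, and a flag would prompt clinical assessment.

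So we can proceed as planned. We fix the moment of prediction, say discharge, use information available by then, and lock away the test set. We repeat imputation, scaling and both selectors inside each training fold, tuning leaf size and variables per split on Brier score, with penalised logistic regression as a benchmark. A third positive needs no oversampling. We choose any recalibration and the referral threshold from out-of-fold predictions, refit on all 595, and test once. An AUC near 0.80 would be useful, with a 95% interval of roughly 0.06 either way. We want calibration slope near one and intercept near zero, and net benefit above both assessing everyone and assessing nobody at realistic thresholds. We also report sensitivity and predictive values at our cutoff. If those hold, we have an internally validated screening aid ready for testing at another hospital.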